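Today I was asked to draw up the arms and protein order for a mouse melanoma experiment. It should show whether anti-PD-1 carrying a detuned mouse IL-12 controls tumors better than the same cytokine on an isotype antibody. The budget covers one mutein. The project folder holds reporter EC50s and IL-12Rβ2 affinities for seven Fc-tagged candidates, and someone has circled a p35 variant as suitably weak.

Those arms are unlikely to separate through cis rescue unless the antibody replaces lost cell binding, and nothing in this folder measures that. The circled variant may still dock through IL-12Rβ1, making a second anchor nearly redundant. Before ordering, I'll run flow titrations of all seven Fc proteins against wild type on activated mouse T cells bearing both receptor chains, subtracting receptor-negative background. I want a very poor binder that still signals at high concentration. It gets the animal budget once its targeted fusion clearly beats its isotype fusion on PD-1-positive cells.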